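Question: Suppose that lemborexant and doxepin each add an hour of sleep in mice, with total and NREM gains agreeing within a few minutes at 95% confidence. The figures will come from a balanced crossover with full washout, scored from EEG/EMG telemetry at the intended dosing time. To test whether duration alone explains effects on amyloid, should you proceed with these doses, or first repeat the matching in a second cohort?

Model answer: Carryover is the familiar concern, but washout and balanced order deal with it.

The design also equates treatments on a score, which is risky whenever something incidental can raise that score in one group. Piezoelectric cages present this risk because they infer sleep from stillness and breathing. They overstate it especially under doxepin, probably by including sedated waking, so equal piezo gains cannot exclude duration as a cause.

That error requires a motionless, wakeful mouse to be counted as asleep. These figures come from brain and muscle activity, which distinguish the two states, and the match is already precise. Proceed with these doses. If amyloid then differs, you can argue that duration alone is insufficient to explain it.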